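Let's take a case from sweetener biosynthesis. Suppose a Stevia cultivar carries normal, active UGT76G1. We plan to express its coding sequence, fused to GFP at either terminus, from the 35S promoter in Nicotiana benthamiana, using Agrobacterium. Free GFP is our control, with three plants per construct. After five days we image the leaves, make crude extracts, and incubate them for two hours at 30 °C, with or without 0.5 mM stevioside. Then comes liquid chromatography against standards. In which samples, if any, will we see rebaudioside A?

We need three things to make rebaudioside A: stevioside, UDP-glucose and an enzyme that transfers the glucose to the right position. N. benthamiana makes no steviol glycosides, so stevioside is present only where we add it. A crude extract that has not been desalted brings some of the leaf's own UDP-glucose, which should support detectable product, although we would add more for extensive conversion. Only the fusion constructs supply UGT76G1.

Could the 27 kDa GFP tag inactivate it? Plant glucosyltransferases of this family bind their substrates in a cleft between two domains, with the chain ends at the surface, and they commonly work with partners as large as GST attached. With strong 35S expression and two hours of incubation, even a severalfold slower enzyme would give a peak. The tag would have to abolish activity almost entirely, which is unlikely at either end.

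We therefore expect rebaudioside A in the extracts of both the N-terminal and C-terminal fusions given stevioside, from all three plants each, and none in the free GFP extracts or any incubation without stevioside.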